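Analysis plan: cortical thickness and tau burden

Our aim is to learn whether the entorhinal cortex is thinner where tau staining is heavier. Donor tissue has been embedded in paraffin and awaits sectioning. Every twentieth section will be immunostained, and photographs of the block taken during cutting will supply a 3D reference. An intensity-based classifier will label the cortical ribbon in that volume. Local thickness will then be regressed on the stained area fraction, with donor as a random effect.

Tissue beneath a paraffin surface remains visible from the front, which displaces apparent cortical borders wherever the ribbon runs obliquely into the block. Thickness errors would then vary with folding, so illumination must be settled before any series is cut.

A broad source and the camera will face each other across the block at Brewster's angle, approximately 57° from normal, with a polarizer selecting the s-component. This is only a starting position, because it shows cutting streaks strongly and the gray/white border poorly. Retaining the camera and polarizer settings, we will elevate the source by a few degrees and redirect it onto the block. Among several elevations tried on one face, we will adopt the clearest that reveals essentially no submerged cortex. Remaining streaks will be removed digitally, as further elevation would corrupt the borders.

The classifier will be trained on anatomical labels under the final lighting and rechecked after any change, since gray and white matter may swap brightness. The contrast benefit is unquantified, so borders must agree with stained sections, after grid-based foreshortening correction, before thickness enters the regression.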